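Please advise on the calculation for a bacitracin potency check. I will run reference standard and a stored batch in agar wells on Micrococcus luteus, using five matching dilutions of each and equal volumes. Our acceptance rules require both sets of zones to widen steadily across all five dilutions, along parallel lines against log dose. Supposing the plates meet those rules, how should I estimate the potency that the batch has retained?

Most people would first fit zone diameter against log dose, and here that is right. The fit misleads when zones shrink as dose rises, as happens, for unknown reasons, with one cyclic peptide that gives no zone at ten times its best dose. Your accepted plates show both preparations rising throughout the range used, so there is no decline to map. Fit parallel lines against log10 nominal dose. Subtract the standard's intercept from the batch's, divide by the common slope, and take the antilog. Stay within the tested range and report that ratio as relative potency.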